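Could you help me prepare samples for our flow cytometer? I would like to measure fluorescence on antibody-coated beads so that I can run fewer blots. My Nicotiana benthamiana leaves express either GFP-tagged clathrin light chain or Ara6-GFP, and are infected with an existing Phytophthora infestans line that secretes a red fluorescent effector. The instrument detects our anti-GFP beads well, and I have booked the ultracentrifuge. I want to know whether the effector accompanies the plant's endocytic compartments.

A bead turns green when it binds bait, and gains specific red signal when the captured material also carries effector. Bright green beads can therefore have almost no red if you feed them the wrong fraction.

Make the 30,000 × g pellet your principal input. The size of coated vesicles would send you to 100,000 × g, but effector usually co-purifies poorly from that later pellet. The likely explanation is that plants uncoat slowly, leaving clathrin on bigger endosomal compartments. The faster pellet may still look red before capture, possibly from the pathogen's own vesicles.

1. Keep the two baits in separate leaves, inoculate heavily and collect at three to four days. Only a small minority of vesicles will be loaded.
2. Homogenize in buffer lacking detergent and remove debris. Spin at 30,000 × g, save the pellet, and spin the supernatant at 100,000 × g.
3. Resuspend each pellet and incubate it with its own beads. Leave detergent out of the washes and sheath fluid too.
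4. Match tissue amounts and bead numbers. After subtracting background, compare total red signal and red divided by green. Choose on those values, since endosomal markers come down from either pellet.
5. Run a red-tagged secreted protein that remains outside host cells. It should be absent from washed beads.
6. Blot once to verify that capture removes Golgi, endoplasmic reticulum and chloroplast markers.
7. Express the effector in the plant cytoplasm without its signal peptide. Recovery with a known partner, but with neither bait, argues against direct binding.
8. Verify in a separate aliquot that puncta stain with FM4-64 and that Triton X-100 disperses them without loss of bait protein.

This preference comes from a narrow, largely qualitative base, so let step 4 confirm it for your effector. Red beads establish association. Placing the effector inside vesicles would take something further, such as protease protection.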